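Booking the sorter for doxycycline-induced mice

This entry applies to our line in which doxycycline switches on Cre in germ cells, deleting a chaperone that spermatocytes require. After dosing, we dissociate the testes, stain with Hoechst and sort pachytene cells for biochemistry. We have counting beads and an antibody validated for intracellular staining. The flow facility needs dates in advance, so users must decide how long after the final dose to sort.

Sort as soon as most pachytene cells lack the chaperone, before their numbers drop.

1. Pilot every two days from the final dose through day 8, because protein can vanish quickly without division and timing may differ between drivers.
2. Count pachytene cells per testis with beads, alongside dosed controls, because gate percentages can conceal losses.
3. Stain a fixed aliquot for the chaperone, because cells that escaped deletion take over the gate when deficient cells die unreplaced.
4. Book the first day combining majority depletion with near-control counts, because waiting can reduce both purity and yield.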